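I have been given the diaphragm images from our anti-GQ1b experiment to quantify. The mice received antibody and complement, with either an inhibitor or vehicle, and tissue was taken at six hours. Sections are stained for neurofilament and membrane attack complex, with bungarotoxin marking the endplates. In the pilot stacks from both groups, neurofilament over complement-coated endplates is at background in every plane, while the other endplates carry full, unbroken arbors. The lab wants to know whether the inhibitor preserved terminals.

Can I take neurofilament over an endplate to mean a surviving terminal? That reading fails when injury breaks the cytoskeleton into pieces that stay put and still stain, as can happen six hours after anti-GM1. Debris then gets counted as nerve, and I would need blinded scoring for continuous branches.

The pilot answers this for my tissue. Where complement landed, the stain is gone throughout the stack, in both groups. The full arbors elsewhere show that the staining worked. There are no leftover pieces to inflate a count, so the ordinary measurement will do.

I will code the files, outline at least 100 endplates per mouse in the bungarotoxin channel, and measure background-subtracted neurofilament intensity inside each outline. With one threshold for all images, I will also calculate 100 × positive endplates / total endplates. Each mouse will contribute one value per measure to the comparison of inhibitor with vehicle. Provided antibody deposition is similar, I can report a higher signal in the inhibitor group as better preservation.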